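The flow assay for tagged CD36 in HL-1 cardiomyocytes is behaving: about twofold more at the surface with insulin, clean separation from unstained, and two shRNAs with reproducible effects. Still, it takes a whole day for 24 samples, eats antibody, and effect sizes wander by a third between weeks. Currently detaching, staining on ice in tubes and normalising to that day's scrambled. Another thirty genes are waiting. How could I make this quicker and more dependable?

I'd move to 96-well plates and strengthen the normalisation.

1. Stain in V-bottom plates with a multichannel, washing at 300 g for three minutes, and use a plate loader if available.
2. Titrate a directly conjugated antibody in 25 µl, then buy one lot.
3. Fix after staining so you can acquire the next day.
4. Put triplicate scrambled and a working shRNA on every plate, with and without insulin, since one noisy control shifts everything. Compare log fold responses using live-cell medians.
5. Standardise confluence, passage range, starvation and detachment time.

Screen ten genes per batch on three separate days. If detachment remains the bottleneck, try staining adherent cells for a plate reader, validating with your two shRNAs first.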